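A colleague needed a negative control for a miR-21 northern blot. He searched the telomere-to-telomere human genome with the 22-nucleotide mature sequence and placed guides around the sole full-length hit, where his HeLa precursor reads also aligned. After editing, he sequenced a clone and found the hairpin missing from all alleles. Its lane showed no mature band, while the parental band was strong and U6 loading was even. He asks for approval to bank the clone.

A hasty approval could label a clone negative while another locus still made the RNA. That risk arises with short sequences such as miR-4466, which also match ribosomal repeats largely missing from older assemblies. Evidence that the repeats yield mature microRNA is mixed, so such clones need checking directly. Here, however, a complete genome gave one hit, and precursor reads support it. His blot also shows that the mature RNA is lost. No further search for a source is needed, and he can bank the clone as his negative control.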